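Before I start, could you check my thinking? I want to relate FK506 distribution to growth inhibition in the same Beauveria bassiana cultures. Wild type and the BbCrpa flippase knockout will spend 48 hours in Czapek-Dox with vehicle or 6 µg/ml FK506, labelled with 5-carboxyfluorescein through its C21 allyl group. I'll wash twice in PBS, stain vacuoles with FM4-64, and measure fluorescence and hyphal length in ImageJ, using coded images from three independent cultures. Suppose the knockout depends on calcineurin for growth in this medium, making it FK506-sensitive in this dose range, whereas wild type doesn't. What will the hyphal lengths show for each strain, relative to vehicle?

I'll start with the amounts. FK506 is about 800 daltons and the conjugate roughly 1,300, so 6 µg/ml is around 5 µM if weighed as conjugate, against 7.5 µM for the parent drug. That difference alone should not abolish a response. The charged fluorescein may also slow entry into the cytosol, although 48 hours allows considerable uptake.

What worries me more is what the molecule can do once inside. FK506 first binds FKBP12, and that complex then binds calcineurin. The C21 allyl group lies on the face that contacts calcineurin and fits into a tight hydrophobic cleft. Attaching something there is convenient because FKBP12 binding survives, but bulky substituents at this position are a standard way to eliminate calcineurin inhibition. A linker plus fluorescein is far larger than the three-carbon group that cleft accommodates, so I would expect potency to fall by orders of magnitude. The hyphae could be brightly labelled while calcineurin carries on working.

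Could free FK506 rescue the effect? A 1% impurity would supply roughly 50 nM, which would matter for an exquisitely sensitive strain, but is over a hundredfold below the dose you are planning around. Cleavage of the dye would probably leave linker at C21 and would not regenerate the allyl group. If I did see inhibition, I would check purity before crediting the conjugate.

I therefore expect hyphal lengths close to vehicle in both strains: wild type because it does not need calcineurin here, and the knockout because the labelled compound no longer inhibits it. That would not show that the knockout is resistant, or that distribution is unrelated to toxicity. I would measure growth in parallel cultures with equimolar unlabelled FK506, where only the knockout should shorten, and include a free-dye control for imaging. The fluorescence should be described as the distribution of a probably inactive analogue.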